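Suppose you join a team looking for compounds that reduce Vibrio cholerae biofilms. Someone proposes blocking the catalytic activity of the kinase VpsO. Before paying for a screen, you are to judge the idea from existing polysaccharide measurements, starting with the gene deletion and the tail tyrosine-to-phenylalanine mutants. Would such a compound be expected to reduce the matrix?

Ask which mutant resembles the drug's action. It is the dead kinase, which keeps its protein and its tyrosines. In at least one strain, that mutant makes more polysaccharide. The deletion and certain tail substitutions make less, so they would sell you the wrong prediction.

Now look at the phosphatase. Losing it raises phosphorylation and lowers output, and the dead kinase overrides its colony defect. Together these strains tell you that phosphorylation is, overall, a brake. A catalytic inhibitor could release that brake, so advise against funding the screen on this rationale.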